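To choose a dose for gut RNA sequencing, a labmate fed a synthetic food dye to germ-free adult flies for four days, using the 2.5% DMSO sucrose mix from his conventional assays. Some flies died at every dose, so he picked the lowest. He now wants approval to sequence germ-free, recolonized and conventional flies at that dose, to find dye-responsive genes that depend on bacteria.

Every dose shared 2.5% DMSO, which alone can be lethal to germ-free adults while conventional flies cope. He could end up sequencing solvent injury, and an extra solvent-free library would not repair his dose choice. He should redo the dose finding in all three groups at 0.25%, diluting fully dissolved stocks 400-fold. Neither that level nor restored bacteria guarantees safety, so each group needs its own vehicle and solvent-free vials. If survival differs within a pair, he should lower DMSO further. Once the pairs agree, he can choose a dose and sequence against matched vehicle controls.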